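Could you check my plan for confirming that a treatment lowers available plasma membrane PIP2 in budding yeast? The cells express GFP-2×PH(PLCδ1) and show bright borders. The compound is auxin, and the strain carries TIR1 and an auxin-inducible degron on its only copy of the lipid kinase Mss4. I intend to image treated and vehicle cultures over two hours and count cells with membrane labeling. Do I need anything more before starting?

Your direct comparison is suitable. This reporter can mislead when a compound must compete with it for PIP2, as neomycin probably does, and then the lipid needs lowering beforehand to expose an effect. Your auxin triggers destruction of the enzyme that makes PIP2. The lipid itself declines as turnover continues, and the reporter responds to that loss, so you can start with normal PIP2 levels.

Split an exponentially growing culture between auxin and vehicle. Image both at the start and at regular intervals, keeping acquisition settings fixed. Score coded images, with over 100 cells per sample in at least three independent experiments. At each time, subtract the percentage of membrane-labeled cells in auxin from that in vehicle.

Include auxin-treated cells with untagged Mss4 to check for effects unrelated to the degron, and confirm Mss4 loss by immunoblotting. Because Mss4 is essential, exclude dead cells with a viability stain.

Movement of fluorescence into the cytosol specifically in the treated degron strain can be read as reduced plasma membrane PIP2. If borders stay bright, first check how completely Mss4 was degraded.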